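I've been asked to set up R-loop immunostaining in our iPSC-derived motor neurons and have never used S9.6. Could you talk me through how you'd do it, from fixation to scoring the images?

I'd use methanol fixation and build the experiment around nuclease controls, because S9.6 also binds double-stranded RNA, which can account for most of the staining. Grow the neurons on well-coated coverslips or imaging plates, sparsely enough to separate nuclei. Rinse gently, fix in 100% methanol at −20°C for 10 minutes, and rehydrate in PBS. If they lift, use 4% paraformaldehyde for 10 minutes, then 0.25% Triton X-100 for 10 minutes. Always pipette down the wall, as neurite networks peel off in sheets.

Next, give parallel coverslips buffer alone, RNase T1 plus RNase III, or both enzymes plus RNase H. Start at about 1:200 for T1 and III and 1:50 for H, for one to two hours at 37°C in magnesium-containing buffer, keeping incubations matched. Avoid RNase A, which attacks hybrids at low salt.

Block in 3% BSA in PBS for an hour, then incubate overnight at 4°C with S9.6, trying 1:200, 1:500 and 1:1,000 from a 1 mg/ml stock. Co-stain with rabbit anti-nucleolin and a motor neuron marker from a third species, such as goat anti-ChAT, checking that it tolerates your fixation. Wash three times, add cross-adsorbed secondaries at 1:500 for an hour, wash again and counterstain with DAPI. Include a secondary-only control.

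Take confocal stacks at 60x with fixed, unsaturated settings, choosing fields without looking at S9.6. In CellProfiler or Fiji, outline motor neuron nuclei using DAPI, shrink the masks slightly to exclude cytoplasm, and measure background-subtracted mean intensity in nucleoplasm and nucleoli separately. Score at least 100 cells per condition blind, skipping pyknotic nuclei, and use three or more independent differentiations as your replicates.

Your hybrid signal is the portion that survives T1 and III but disappears with RNase H, so establish that in a small pilot first. If there's hardly any, switch to purified, catalytically inactive GFP-RNase H1 as the probe, or use DRIP-qPCR if you have candidate loci.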